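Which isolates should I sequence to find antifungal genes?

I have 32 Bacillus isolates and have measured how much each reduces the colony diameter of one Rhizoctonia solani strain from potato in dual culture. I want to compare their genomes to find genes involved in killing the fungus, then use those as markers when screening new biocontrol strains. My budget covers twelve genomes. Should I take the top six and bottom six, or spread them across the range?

Best answer: Wait before sequencing, because you haven't measured killing yet. Your top six might all be reversible inhibitors, and isolates that lyse the fungus late could land in your negative group. Your markers would then track the wrong trait.

Redo the cocultures with two or more Rhizoctonia strains, three plates each, plus fungus-only plates and a non-antagonistic bacterium to reveal the reduction any neighbor causes. Record diameters, then replate an identical plug of mycelium from the same location on every plate, away from the Bacillus. Once fungus-only plugs are growing strongly, score vitality as 100 × treated regrowth/control regrowth, ignoring the plug itself. Consistent zeros suggest killing, but set aside those where Bacillus grows out, as it could still be suppressing live hyphae.

Now sequence killers alongside close relatives that inhibit similarly but allow full recovery. Assign those labels per fungal strain, since an isolate can kill one and leave another viable. Keep strong suppressors in your biocontrol program too, until pot tests show whether killing actually gives better protection.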